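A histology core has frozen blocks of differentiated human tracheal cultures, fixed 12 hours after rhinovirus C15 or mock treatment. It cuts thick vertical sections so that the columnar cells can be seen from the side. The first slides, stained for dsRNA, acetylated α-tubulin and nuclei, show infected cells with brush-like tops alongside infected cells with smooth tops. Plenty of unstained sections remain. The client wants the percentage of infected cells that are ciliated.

An infected ciliated cell can lose its apical acetylated tubulin within 12 hours while its nucleus stays positive for the lineage transcription factor FOXJ1. A smooth top therefore cannot establish cell type.

Suppose that N infected cells can be scored, C of them are ciliated, and a share r of those still show a tuft. Counting tufts gives r × C/N, whereas the client wants C/N. Mock sections cannot supply r, because infection itself lowers it. C must be counted with a marker that persists, which leads to this procedure.

1. Stain fresh sections for dsRNA with J2 (IgG2a, 1:1000) and FOXJ1 with 2A5 (IgG1, 1:200), confirming that both work on sections. Use isotype-specific secondaries, since both are mouse antibodies. Counterstain nuclei, and apply directly conjugated anti-acetylated tubulin last.
2. Set the FOXJ1 threshold by comparing tufted and untufted cells in donor-matched mock sections.
3. Image through each section at steps of 1 µm or less. Trace each dsRNA signal to its nucleus in orthogonal views, allowing for peripheral rings with apically displaced nuclei. List cut or untraceable cells separately, outside N.
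4. Include every FOXJ1-positive infected cell in C, whatever its surface looks like. Record tubulin separately as apical, dispersed or absent.
5. Add unmistakably tufted FOXJ1-negative cells to C, with a flag. Cells with neither marker are non-ciliated.
6. Report C/N for each donor alongside tufted infected cells divided by N. The gap, (1 − r) × C/N, is what tuft scoring misses.

This reasoning rests on one genotype and few donors, and findings differ between labs, so test it on these blocks. Immature cells also express FOXJ1 without tufts, so compare the untufted share of FOXJ1-positive cells among infected cells, uninfected neighbors and mocks. An excess in infected cells, especially with dispersed tubulin, favors damage. Many flagged cells would cast doubt on FOXJ1 stability. Neither count includes shed cells.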